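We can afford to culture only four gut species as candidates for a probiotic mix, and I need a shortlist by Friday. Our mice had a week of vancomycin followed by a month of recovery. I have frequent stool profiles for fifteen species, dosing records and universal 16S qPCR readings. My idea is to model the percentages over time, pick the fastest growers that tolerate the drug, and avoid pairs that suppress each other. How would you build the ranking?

First divide every qPCR total by the mean of all totals and take the variance. If it is near 1 or higher, remove growth rates fitted to percentages from your selection criteria. With swings that large, they can be unrelated to those fitted to absolute abundances, so your fastest growers could be arbitrary picks. Drug effects are the most dependable, and interactions remain fairly consistent.

This is easy to miss, because total load multiplies only the interactions in a log-ratio Lotka-Volterra model. Growth may absorb the missing load effect because it is the intercept, though that explanation is untested.

Then build the ranking as follows.

1. Smooth the fractions as (p + 0.001)/1.015 for your fifteen species. Multiply by mean-scaled load to obtain abundances.
2. Among species that are always present, take the one with the lowest variance of Δlog p/Δt as the reference, D.
3. Regress Δlog(pᵢ/p_D)/Δt on the preceding fractions and dosing. Also regress log-abundance changes per day on the preceding abundances and dosing. Use ridge, since elastic net may drop different terms from each fit. Tune separate growth, interaction and drug penalties by leaving out whole mice.
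4. Subtract D's coefficients from the absolute fit, and correlate the two fits within each parameter class.
5. Confirm that forecasts for omitted mice beat assuming no change. Passing does not validate the growth rates.
6. Re-express drug effects by subtracting that of the species steadiest during vancomycin. Rank on these, then use strong interactions shared by both fits to flag poor pairings. Relative coefficients are differences from a reference, so weak ones may have misleading signs.

The evidence behind this advice is sparse and does not cover variances far above 1, which makes step 4 your own check. Even matching fits can be biologically wrong, so measure growth and compatibility in culture before settling the mix.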